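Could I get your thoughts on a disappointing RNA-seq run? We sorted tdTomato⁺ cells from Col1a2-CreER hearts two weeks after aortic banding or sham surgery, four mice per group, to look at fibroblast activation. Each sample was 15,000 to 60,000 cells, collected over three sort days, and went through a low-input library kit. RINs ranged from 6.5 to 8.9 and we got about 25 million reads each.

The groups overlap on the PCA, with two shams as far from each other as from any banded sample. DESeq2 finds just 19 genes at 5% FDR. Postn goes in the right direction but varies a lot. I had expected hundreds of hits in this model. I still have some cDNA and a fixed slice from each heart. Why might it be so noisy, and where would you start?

I suspect sort-day effects or variable sample purity first, with uneven banding on top. Two weeks of effective banding should give hundreds of hits, and banding variation alone can't explain why your shams are so far apart.

I would work through it in this order, starting with an afternoon on the existing data:

1. Color the PCA by sort day, cell number, RIN and sex, and compare duplication, genes detected and gene body coverage. If day matters and both groups were represented across days, use ~ day + condition in DESeq2. RUVSeq or sva with one factor may help with other technical variation, but nothing will rescue complete confounding.
2. Look at the genes separating the shams. Ptprc, Pecam1 or Myh6 suggests contamination, Rgs5 or Myh11 suggests mural cells, and Fos, Jun or Hspa1a suggests digestion stress. Check for swaps too, especially if a sham has high Postn.
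3. Establish whether each banding worked. Stain the slices with picrosirius red and for periostin alongside tdTomato, and retrieve any heart weights or Doppler gradients. Compare these with a combined score for Postn, Cthrc1, Cilp, Thbs4 and Col1a1. If the score follows fibrosis, the spread among banded mice is real. Fibrosis is patchy, so examine several sections.
4. Run qPCR for those genes on the remaining cDNA. Clean separation would implicate the later library steps and justify remaking libraries. The same noise places the problem at or before cDNA synthesis. Strong periostin staining with weak expression suggests your digest left activated fibroblasts in the matrix.

Deeper sequencing is unlikely to help, and those RINs are generally workable. Ranked gene set analysis may still recover a matrix signature, but exclude samples only on independent evidence of failure.

If you need to repeat it, use six to eight mice per group, confirm gradients by Doppler, and balance groups within each day. Sort equal numbers of live tdTomato⁺ CD31⁻ CD45⁻ cells into lysis buffer and prepare all libraries together.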